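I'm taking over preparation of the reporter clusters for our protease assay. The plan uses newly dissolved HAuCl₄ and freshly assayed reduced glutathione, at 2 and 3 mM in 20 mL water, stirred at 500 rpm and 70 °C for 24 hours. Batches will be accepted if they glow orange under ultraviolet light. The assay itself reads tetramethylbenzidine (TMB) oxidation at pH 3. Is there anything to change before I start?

Oxidized glutathione is the usual anxiety with this synthesis, but ours will have just been assayed. What I notice instead is that we accept the product for one ability and then rely on another. A stand-in test is only useful if it rises and falls with the real requirement. Otherwise it rewards a process for being good at the wrong thing.

Our stand-in is the glow, and this mixture, left at its own pH of about 2, is the established way to get it. I would pass batch after batch of slow catalyst, and samples with little protease might read as negative.

I couldn't have deduced the fix, and its mechanism remains open, but growing these clusters at pH 10 raises their TMB rate around thirtyfold. Checking mass or ligand content wouldn't expose the difference either.

I'll therefore include 280 µL of 1 M NaOH in the 20 mL, after the glutathione, and see that the meter reads about 10 before heating. Since the evidence is limited, I'll run a small unadjusted batch beside it. Acceptance will rest on the initial slope at 652 nm, minus a cluster-free blank, at matched gold in TMB with 1 M peroxide, still at pH 3. If the gain is small, I'll recheck the growth pH and try several NaOH doses.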